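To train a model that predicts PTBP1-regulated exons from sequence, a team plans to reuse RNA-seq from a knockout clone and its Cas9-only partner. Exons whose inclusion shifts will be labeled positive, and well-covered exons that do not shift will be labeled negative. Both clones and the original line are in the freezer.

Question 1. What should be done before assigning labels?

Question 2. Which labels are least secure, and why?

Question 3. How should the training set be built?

Answer 1. Measure the control's PTBP1 against stepwise dilutions of parental lysate on the same loading-normalized blot. Selection can yield healthy clones with little protein, although how frequently is unknown.

Answer 2. The negatives are least secure. With scarce PTBP1 in the control, only highly sensitive exons may shift, so the model would learn to reject ordinary targets.

Answer 3. Take negatives from comparisons whose controls express roughly parental amounts, and confirm their inclusion levels in parental cells. If the control is low or unmeasured, leave unshifted exons unlabeled.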